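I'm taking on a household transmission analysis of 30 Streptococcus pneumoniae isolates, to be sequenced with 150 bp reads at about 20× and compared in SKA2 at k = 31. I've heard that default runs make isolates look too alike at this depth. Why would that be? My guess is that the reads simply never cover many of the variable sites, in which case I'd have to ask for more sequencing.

My guess is wrong, and the cause is well understood. Most of those SNPs are in the reads, but SKA2's error filter discards split k-mers seen fewer than 5 times. K-mer coverage runs below read depth, and quality filtering thins it again, so roughly two thirds of SNPs can go. Lowering the count to 3 gives about 90% recall on simulated data without any extra reads. I'll run `ska cov` on my shallowest isolates, pick the lower value from their counts, and build all 30 with that `--min-count`.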